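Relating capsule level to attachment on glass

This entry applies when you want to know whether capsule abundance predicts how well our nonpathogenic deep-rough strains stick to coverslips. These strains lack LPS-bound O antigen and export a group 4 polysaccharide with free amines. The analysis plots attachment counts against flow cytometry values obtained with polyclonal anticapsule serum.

1. Pellet the cytometry aliquot gently without rinsing, because handling can strip capsule.
2. Shake it overnight at room temperature in PBS plus 0.5% formalin. Do not skip this to protect epitopes: polyclonal binding can persist, and amine cross-linking probably holds the capsule on.
3. Now wash, stain and plot background-subtracted means. Live staining can give low, scattered values that obscure a relationship with attachment.
4. Validate initially against live aliquots, including polymer-negative and preimmune controls, since the benefit is known for only one polymer.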